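A uniform-attractant control is supposed to show how immune cells move through a collagen droplet when nothing steers them. Sometimes they head outward regardless, possibly because adsorption to the gel creates a slight gradient. Taking this away from the test result discounts real steering.

Uncoated steel is supposed to show how a virus fares without an antiviral coating. Left wet for a day, however, the metal can remove much of the recoverable virus, leaving the coating little to improve on. Neither comparison starts from zero.

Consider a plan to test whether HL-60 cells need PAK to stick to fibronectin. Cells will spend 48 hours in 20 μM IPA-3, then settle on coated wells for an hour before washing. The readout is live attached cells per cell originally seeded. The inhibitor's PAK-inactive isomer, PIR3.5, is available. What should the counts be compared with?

Any reference that lowers the count by another route will disguise an adhesion defect. PIR3.5 does so, like the steel, by leaving little to recover: it kills most HL-60 under these conditions, far more than IPA-3. The inhibitor could even appear to promote attachment.

Use vehicle as the baseline, and express attachment per living cell loaded. Accept PIR3.5 only after testing survival in this line at 5, 10 and 20 μM, and read nothing about IPA-3's specificity into its failure. Establish PAK's role with an unrelated inhibitor and depletion. Because density affects drug accumulation, standardise it and monitor IPA-3's own fluorescence after one hour.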